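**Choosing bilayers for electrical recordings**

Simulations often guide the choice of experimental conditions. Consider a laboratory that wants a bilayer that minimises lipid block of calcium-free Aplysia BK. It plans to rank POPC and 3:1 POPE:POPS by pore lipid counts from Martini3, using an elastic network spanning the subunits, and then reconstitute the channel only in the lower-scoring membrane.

Such a ranking depends on hydration. The simulated pore stays wet and favours choosing the mixture, but the atomistic pore usually dewets. Barring water lets in far more lipid and essentially abolishes the mixture's advantage.

The best working approach is to simulate each membrane twice, once normally and once with cavity water removed and held out by a repulsive sphere, keeping other settings equal. Report both rankings, since artificial drying may mask a difference that survives natural dewetting. An advantage confined to wet pores does not justify dropping either bilayer, so the laboratory should record in both.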